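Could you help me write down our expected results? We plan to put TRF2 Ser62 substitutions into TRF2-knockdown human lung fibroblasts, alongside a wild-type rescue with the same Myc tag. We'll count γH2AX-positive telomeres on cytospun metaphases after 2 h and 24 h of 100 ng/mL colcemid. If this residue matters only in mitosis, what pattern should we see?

People will ask about the tag, but your wild-type comparison carries it too.

Your prediction depends more on the fact that you are changing a protein that helps determine how soon the response starts. Sampling times chosen for a normal system can lose their meaning in such a mutant, because the sample meant to precede the response may now fall within it.

The conventional forecast is no excess at 2 h and a clear one at 24 h, since telomeres normally tolerate about four hours of arrest. However, some Ser62 mutants protect interphase telomeres and still show foci at 2 h, apparently because that lag is shortened. This can't be deduced from position, as the nearby Ser65 phosphomimetic needs prolonged arrest. So be ready for an excess at both times. Read conventionally, it would make you reject a mitosis-only role even if you were right.

Add untreated interphase nuclei for each substitution, scoring 45 per line in each of three biological replicates. Run control and knockdown-plus-vector cells too, because clean mutant nuclei mean little unless knockdown raises the count and wild type brings it down. Express every result as mutant minus wild-type rescue, and never subtract nuclei from spreads, where detection differs. The prediction to write down is that a mitosis-only allele will have no interphase excess, and that any 2 h excess in such an allele indicates accelerated mitotic deprotection.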